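At a glance, yeast given mating pheromone and sorbitol seem to choose between two signalling responses. In fact, many have died, for unknown reasons, although sorbitol alone is well tolerated. Dead cells stop making reporters and can glow red, imitating a one-sided response.

Streptozotocin is used to kill only the insulin-producing cells of cultured mouse pancreatic islets. At a modestly higher dose, nearly all their neighbours die too, and nobody knows exactly why. Crediting all that death to the intended targets would be wrong.

Both treatments are trusted beyond the conditions in which they behave cleanly, and general injury passes for a selective effect.

**Exercise**

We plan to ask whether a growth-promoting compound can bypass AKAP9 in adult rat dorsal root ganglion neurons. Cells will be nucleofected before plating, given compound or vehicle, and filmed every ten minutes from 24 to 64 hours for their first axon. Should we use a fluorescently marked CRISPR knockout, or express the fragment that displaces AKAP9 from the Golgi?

**Solution**

The recording outlasts the period in which one of these tools is dependable, and cells pushed past their tolerance stop responding to anything. The fragment is our sorbitol or streptozotocin, though the limit crossed here is time. Dying neurons would resemble firmly blocked ones, and we might discard a compound that really does bypass AKAP9.

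Choose the knockout. The fragment is useful at about 24–36 hours, but reduces viability too much for extended filming. Lowering the dose, as in islets, is not an established fix. Knockout might seem too slow, yet in these neurons it lowers AKAP9 by 48 hours and blocks initiation through 64.

Deliver BFP-marked Cas9 with membrane GFP, include a non-targeting guide, and stain spare dishes at 48 hours. Compare survival with and without compound, and calculate initiation among viable, initially axonless neurons.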